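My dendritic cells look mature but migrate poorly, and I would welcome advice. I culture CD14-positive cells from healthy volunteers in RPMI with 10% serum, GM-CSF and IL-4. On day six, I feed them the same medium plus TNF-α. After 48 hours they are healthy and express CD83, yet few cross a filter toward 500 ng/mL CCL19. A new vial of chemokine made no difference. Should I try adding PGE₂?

Wash out the IL-4 before trying PGE₂. During TNF-α maturation, IL-4 suppresses CCR7, the receptor for CCL19, even in cells that express CD83. As little as 1 ng/mL does this, so merely omitting it from the feed is unlikely to suffice.

Spin down the day-six cells, floaters included, and give them three large washes in plain RPMI. Mature them for 48 hours in fresh serum-containing medium with only 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Donors differ, so confirm the gain against a portion kept on your current protocol.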